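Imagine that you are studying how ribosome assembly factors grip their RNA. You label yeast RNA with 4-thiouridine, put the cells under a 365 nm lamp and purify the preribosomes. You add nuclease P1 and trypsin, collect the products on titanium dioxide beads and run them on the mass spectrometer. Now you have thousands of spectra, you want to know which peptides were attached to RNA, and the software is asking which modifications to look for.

Most of you would say that P1 leaves one phosphate, subtract H₂S for the crosslink, and type +306.0253 daltons. Keep that, but type a second number as well, +385.9916. It is the same nucleotide with another HPO₃, and it can be the most frequent adduct in the tube. Leave it out and the program will still hand you a respectable list, with no hint of what it missed. Will adding dinucleotides save you? No. They may be where this species comes from, although nobody has proved it, but they weigh something else.

Now, titanium dioxide also captures phosphopeptides, so could that extra phosphate be on a serine? The precursor mass cannot tell you. Split your sample and give half lambda phosphatase, which works well on proteins and poorly on nucleotides. Search separately to see that ordinary phosphopeptides have collapsed. You should expect the two-phosphate adduct to hold up, which places the phosphate on the nucleotide. For any particular site, you still need fragment ions. And count your own adducts, because this ranking has not been widely tested.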